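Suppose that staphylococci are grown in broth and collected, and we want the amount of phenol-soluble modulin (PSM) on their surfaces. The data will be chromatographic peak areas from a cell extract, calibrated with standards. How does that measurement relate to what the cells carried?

A peak counts only peptide remaining in the cleared liquid. Thus, barring leakage, wash yield = surface amount × wash recovery, whereas lysate yield = (surface + internal amount) × lysate recovery.

With complete recovery, a lysate could never yield less than a wash. Yet for overnight Staphylococcus aureus Newman, lysostaphin followed by 2% CHAPS does yield less. That lysate therefore cannot be a total, whatever the mechanism.

Accordingly, wash intact cells in 6 M guanidine hydrochloride or 2% CHAPS and centrifuge. Report concentration × wash volume ÷ cell equivalents as extractable surface PSM.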